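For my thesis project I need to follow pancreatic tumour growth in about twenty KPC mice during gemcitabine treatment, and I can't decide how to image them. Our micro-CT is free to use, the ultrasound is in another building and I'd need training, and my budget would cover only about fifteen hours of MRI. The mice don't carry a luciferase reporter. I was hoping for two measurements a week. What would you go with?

I'd go with ultrasound. It's the standard for KPC treatment studies, needs no contrast or radiation, and suits twice-weekly measurements. At 15 to 20 minutes per mouse, allow 10 to 13 hours a week at full enrolment, though these mice usually enrol gradually.

1. Ask first whether mice can travel between buildings and return, or be housed there, since biosecurity rules could decide this for you.
2. Train for a few weeks on tumour-bearing mice, repeating scans to learn your measurement error.
3. Palpate weekly from about two to three months old, scan suspicious masses, and randomise at a fixed diameter, such as 4 to 7 mm.
4. Use a 30 to 40 MHz probe, isoflurane and a heated stage, collecting 3D sweeps at steps of about 0.25 mm. Warm intraperitoneal saline helps separate tumour from bowel, if your protocol allows it.
5. Scan just before gemcitabine doses, and outline blind to treatment.

Fifteen hours of MRI buys only about 30 scans, so spend it validating baseline and final volumes in five or six mice.

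If moving animals is impossible, use micro-CT 5 to 10 minutes after about 250 µl of intraperitoneal iohexol, which outlines the tumour, though identifying it is hard without ultrasound. The liver agent Fenestra LC costs more, but one intravenous dose accumulates in KPC tumours by 24 hours and can last six days. Uptake is patchy and volume accuracy uncertain, so include dim regions and check against MRI first. Repeated radiation adds up, so use a low-dose setting, scan all groups equally and consider dropping to weekly.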